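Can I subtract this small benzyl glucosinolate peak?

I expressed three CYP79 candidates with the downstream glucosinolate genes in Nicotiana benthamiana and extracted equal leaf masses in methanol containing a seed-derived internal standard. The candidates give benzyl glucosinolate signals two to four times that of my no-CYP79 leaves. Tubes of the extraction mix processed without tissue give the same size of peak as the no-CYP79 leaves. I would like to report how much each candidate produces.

Subtract the control mean from each candidate mean, and report the difference with its uncertainty. For independent samples, the standard error of the difference is the square root of the sum of the two squared standard errors.

Subtraction becomes misleading when the leaf itself makes the background, presumably by feeding its own oximes into the introduced pathway. An active CYP79 can suppress that production, so you would be removing an amount that is no longer there. Such cases call for unsubtracted values and a second control expressing a CYP79 of different specificity.

Your tissue-free tubes, however, account for the whole control peak. It enters during extraction or analysis, perhaps with the seed-derived standard, and nothing expressed in a leaf can change what you add after harvest. You have an ordinary reagent blank.

Use blanks made with the same batch of mix, test each candidate against the control, and state the detection limit. Name the downstream genes too, since the amounts apply to that pathway in this host.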